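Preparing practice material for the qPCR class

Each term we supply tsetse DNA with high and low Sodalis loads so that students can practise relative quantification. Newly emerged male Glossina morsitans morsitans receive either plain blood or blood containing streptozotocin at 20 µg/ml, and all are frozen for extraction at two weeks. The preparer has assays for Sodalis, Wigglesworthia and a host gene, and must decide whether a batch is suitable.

Most people would simply check symbiont loads, and that is right here. At 2.5–20 µg/ml, streptozotocin atrophies ovaries despite normal Wigglesworthia, so breeding females need 0.5 µg/ml instead. These flies are males used only for DNA.

1. Keep the existing dose, because no offspring are required.
2. Divide each symbiont's genome copies by host genome copies, to correct for extraction yield.
3. Accept the batch if Sodalis is clearly lower than in untreated males of equal age, because the class needs only that contrast.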